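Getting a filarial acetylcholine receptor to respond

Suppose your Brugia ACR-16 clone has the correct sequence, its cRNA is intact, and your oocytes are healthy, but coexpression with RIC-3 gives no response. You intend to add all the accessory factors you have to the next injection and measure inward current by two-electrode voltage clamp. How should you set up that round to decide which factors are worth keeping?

Give each factor its own group as well as testing them together. B. malayi ACR-16 produces small, noisy currents when either NRA-2 or EMC-6 accompanies RIC-3. Pools containing the same proteins produce less or none, and even adding the supposed partner NRA-4 to NRA-2 lowers the current. The cause is unknown.

1. Inject one batch of oocytes with receptor plus RIC-3, either alone, with NRA-2, with EMC-6, with NRA-4, or with the pool. The C. elegans versions of these three are suitable, and NRA-2 is the best supported. Use 12.5 ng of each cRNA in 50 nL.
2. On day two, challenge all groups with 100 µM acetylcholine. Include a proven related receptor to show that the cells and rig work.
3. Repeat on day three. Some weaker relatives have only half to three-quarters of their day-three current on day two, but do not rely on time to cure silence.
4. Confirm the winner in a fresh batch. To tell interference from RNA load, equalize total RNA with an unrelated cRNA.
5. If all test groups are flat, draw no conclusion about pooling, and try pairs next. Some receptors need combinations, as the levamisole receptor needs UNC-50 and UNC-74 with RIC-3.
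6. Expect even the best single helper to leave B. malayi ACR-16 too weak to characterize. For more signal, replace its intracellular loop with that of Ascaris suum ACR-16 and rescreen. This chimera is detectable with RIC-3 alone and gives severalfold more current with NRA-2 than the native receptor does, with wide variation. Pools reduce its current too.
7. Regard the chimera's pharmacology as approximate. Check for shifts by comparing the reciprocal chimera with the Ascaris parent.

Discard no factor merely because its pool failed. Continue with the best single addition unless a pool equals or beats it.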